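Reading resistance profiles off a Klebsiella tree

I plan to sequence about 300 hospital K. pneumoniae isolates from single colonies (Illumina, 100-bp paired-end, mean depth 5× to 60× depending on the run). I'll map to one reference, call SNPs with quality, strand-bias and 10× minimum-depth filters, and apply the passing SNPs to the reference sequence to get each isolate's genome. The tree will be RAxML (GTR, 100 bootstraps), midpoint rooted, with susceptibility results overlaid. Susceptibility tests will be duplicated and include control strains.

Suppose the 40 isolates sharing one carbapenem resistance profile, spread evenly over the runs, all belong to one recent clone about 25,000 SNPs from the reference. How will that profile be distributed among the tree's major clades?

Let's start with where this way of building genomes works. Pasting SNPs onto a reference suits deep, even coverage, where the absence of a call nearly always means that the isolate matches the reference. Our runs go down to 5× and our filter demands 10×, so we lack that property. Wherever depth falls short, we silently write in the reference base.

How much would we lose? With roughly Poisson coverage, about 3% of sites reach 10× at a mean of 5×, 28% at 8×, 54% at 10× and 93% at 15×. Of our clone's 25,000 SNPs, a 5× isolate therefore keeps roughly 800, a 10× isolate about 13,500 and a 30× isolate nearly all. True differences within a recent clone are probably tens to hundreds of SNPs, so the artefact dwarfs them.

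Could ordinary tree error separate these isolates anyway? With correct sequences, thousands of shared SNPs would hold them together, and uncertainty would mostly shuffle tips within the clone. Here, though, RAxML treats the filled-in bases as real evidence. Shallow isolates from unrelated lineages all come to resemble the reference, and hence each other. Bootstrapping resamples the same biased alignment and may support that false grouping. Because our 40 isolates span the runs, some will be affected.

So we should expect the profile to appear split across the tree, despite belonging to one clone. Isolates above roughly 15× to 20× will group together, the shallowest will sit near the reference among unrelated shallow isolates, and intermediate ones will tend to branch off in between. That could be misread as repeated acquisition of resistance. We should write N at low-depth or failed positions, resequence or exclude isolates below about 20×, and rebuild from well-covered core sites. The 40 should then form one tight clade.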